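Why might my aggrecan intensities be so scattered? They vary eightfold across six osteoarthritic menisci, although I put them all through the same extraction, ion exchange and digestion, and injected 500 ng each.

My best bet is real tissue variation, since aggrecan is much richer in the inner meniscus and accumulates patchily in osteoarthritis. Run a DMMB glycosaminoglycan assay on saved extracts, flow-throughs and eluates. If the crude extracts track your intensities, match zone and grade next time, and report per milligram of tissue.

Scatter appearing only in eluates suggests column overloading or residual guanidine, so load less and dialyse further, or skip the column.

Meanwhile, plot the individual peptides. G1 and G3 regions disagreeing suggests proteolysis, so quantify domains separately. Cleaved G1 without glycosaminoglycans largely misses the high-salt fraction and is invisible to DMMB, so more degraded menisci may read lower. Check by measuring G1 in the crude extracts. Variable missed cleavages point to digestion, which fresh chondroitinase before trypsin should help. If total signal varies too, recheck the peptide assay behind your 500 ng.

If it's still unclear, prepare one powdered meniscus in triplicate. Agreement within about 25% points to biology.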